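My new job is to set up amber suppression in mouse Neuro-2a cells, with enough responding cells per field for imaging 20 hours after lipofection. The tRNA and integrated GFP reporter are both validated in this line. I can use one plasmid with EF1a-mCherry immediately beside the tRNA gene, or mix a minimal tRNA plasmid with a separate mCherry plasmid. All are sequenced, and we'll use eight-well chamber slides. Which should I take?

The obvious worry is whether the tRNA functions in mouse cells, but its validation in this line covers that. What distinguishes my options is whether a strong promoter shares a molecule with the gene I care about. Using different polymerases doesn't insulate adjacent genes, and one can lose output, perhaps because the plasmid is mislocalized in the nucleus.

Here EF1a recruits Pol II right next to a Pol III gene. In human cells, a CMV marker in that position can make suppressor-positive cells severalfold rarer, under 2% at 20 hours, whether the genes run in tandem or converge. With another promoter and species, that's only a suspicion. If it holds, I'd have nearly empty green fields, while abundant red cells and the odd bright responder persuaded me that the construct was fine.

I'll favour the mixture, once I've checked the minimal backbone for stray Pol II cassettes. Before committing, I'll run it beside the combined plasmid and the tRNA plasmid alone, at equal copy numbers with promoterless filler, plus a marker-only chamber. At 12 and 20 hours I'll count green cells among all live cells in randomly chosen fields, scoring intensity separately. If the mixture holds up against tRNA alone, I'll use it and calculate the number of fields from its positive fraction.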